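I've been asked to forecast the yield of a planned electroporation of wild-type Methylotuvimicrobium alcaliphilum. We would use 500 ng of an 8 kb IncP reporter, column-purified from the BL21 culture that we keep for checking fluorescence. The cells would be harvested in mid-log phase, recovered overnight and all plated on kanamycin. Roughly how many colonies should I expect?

Before multiplying mass by an efficiency, I should ask whether DNA from this maker is acceptable to this recipient. A plasmid carries its last host's methylation, and the next host may destroy it if particular marks are missing. Purity and quantity say nothing about that.

BL21 isn't sold as a methylation mutant, but B strains naturally lack Dcm while keeping Dam. M. alcaliphilum gives no colonies with plasmid from Dcm-deficient hosts, probably because exposed sites are cut. My forecast is therefore few or none, though for BL21 itself I'm inferring from genotype. We might wrongly blame the cells.

I'll move the reporter into Dam⁺ Dcm⁺ DH10B and purify it again. Then I'll measure our own efficiency over about three trials, with a known vector from DH10B and a no-DNA control. I won't promise a number yet, because the native plasmid may hold IncP vectors back however they're delivered. If counts stay low, I'll ask for a cured recipient.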